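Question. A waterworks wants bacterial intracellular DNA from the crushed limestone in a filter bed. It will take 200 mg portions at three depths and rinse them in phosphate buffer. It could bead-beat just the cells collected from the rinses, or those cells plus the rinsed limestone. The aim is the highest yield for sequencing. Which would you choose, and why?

Model answer. The second option mills the cells with the material that they grew on. This captures attached organisms, but solids present at lysis can also depress yield by more than they contribute, for reasons that may include DNA binding and shielding of cells.

Limestone might behave like alkaline, organic-poor sediment, where this can happen at normal loads. The seemingly fuller sample would then give too little DNA to sequence. That is only a suspicion, as laboratories disagree even about sediment, and a firmly attached biofilm could reverse the balance.

I would provisionally lyse the collected cells alone, and test that choice. Replicate portions should receive about 10^7 each of distinguishable gram-positive and gram-negative cells, 15 minutes before rinsing. Extract cells, limestone and both together in the same buffers, and quantify by digital PCR. Because added cells probably rinse off more readily than biofilm, also compare native 16S yields and profiles. If combining lowers the yield, keep the limestone out, extracting it separately if it carries organisms that the rinses miss.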